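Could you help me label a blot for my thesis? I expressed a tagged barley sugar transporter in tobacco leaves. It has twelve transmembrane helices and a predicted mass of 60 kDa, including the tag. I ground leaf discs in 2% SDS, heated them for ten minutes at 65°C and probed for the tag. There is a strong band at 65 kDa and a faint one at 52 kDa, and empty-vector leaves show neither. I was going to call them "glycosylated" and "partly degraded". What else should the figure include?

It should include a gently prepared sample, because both labels may be wrong. Hydrophobic helices bind SDS atypically, so an intact transporter can run below its predicted mass even with glycans attached. Direct SDS extraction and heating, even at 65°C, can also drive most of it into a sharp aggregate band only about a quarter above the monomer. Your faint band could be the intact protein. Empty-vector leaves cannot settle this, since they would lack the aggregate too.

1. Divide one batch of ground tissue. Freeze-thaw half in buffer with protease inhibitors, remove coarse debris, and pellet the membranes at 100,000 g for 30 minutes at 4°C.
2. Extract the pellet overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors. Spin again and keep the supernatant.
3. Add reducing SDS sample buffer and leave it overnight at room temperature. Do not heat it.
4. Prepare the other half your usual way and run the two side by side. This is the step that matters most. If harsh treatment strengthens the 65 kDa band at the expense of the 52 kDa band, the upper one is probably an aggregate.
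5. Hold some mild extract at 37°C and sample it from 0 to 2.5 hours. Aggregates should build up with time.
6. Only then digest mild extract, denatured at 37°C, with Endo H and PNGase F. Include a mock digestion, since the incubation can itself cause aggregation. Aggregates can carry glycans, so a shift alone does not identify the monomer.
7. Check that the candidate monomer is full length by mass spectrometry or with antibodies against both ends, and compare with native barley protein if you can.

An upper band that is unchanged by gentle handling may be a real modified form. The comparison alters detergent and temperature together, and it does not reveal what an aggregate contains. For now, mark both bands as putative and give the extraction conditions in the legend.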